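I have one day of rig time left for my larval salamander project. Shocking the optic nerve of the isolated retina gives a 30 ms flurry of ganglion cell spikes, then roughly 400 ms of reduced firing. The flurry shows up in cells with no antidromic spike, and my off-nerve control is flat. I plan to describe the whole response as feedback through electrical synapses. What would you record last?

Record the same cells before and during 100 µM meclofenamic acid, with 100–200 shocks each time, and judge each phase against baseline separately. Your two observations cannot establish a network source, because nerve stimulation may change intrinsic excitability.

Expect this gap-junction blocker to abolish the late suppression, showing that it worked, while sparing the flurry. If so, base your feedback claim on the suppression, and say that coupling alone probably cannot explain the flurry. Offer altered excitability only as a possibility, since residual coupling, excitatory synapses and efferents could contribute.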